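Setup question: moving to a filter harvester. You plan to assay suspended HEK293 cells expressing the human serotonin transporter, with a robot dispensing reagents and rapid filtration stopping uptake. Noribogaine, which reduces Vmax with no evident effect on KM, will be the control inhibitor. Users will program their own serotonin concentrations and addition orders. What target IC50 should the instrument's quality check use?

Measure noribogaine's uptake IC50 far below and well above KM before setting any target. For a KM around 2 µM, program 0.1 and 10 µM serotonin, each with and without serotonin during a fixed 10-minute inhibitor preincubation.

The flat KM suggests that one value would suit every program, but in these cells the IC50 falls to about a third when high serotonin is present from preincubation through uptake. A universal target could therefore fail a sound run. Store a separate target for each serotonin concentration and addition order.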